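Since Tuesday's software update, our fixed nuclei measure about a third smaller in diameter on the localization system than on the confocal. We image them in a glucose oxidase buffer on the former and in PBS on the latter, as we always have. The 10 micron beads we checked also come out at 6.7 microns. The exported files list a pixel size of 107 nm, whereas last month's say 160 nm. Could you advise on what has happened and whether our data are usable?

The update has almost certainly changed the pixel calibration, and your data should be fully recoverable. The ratio of 107 to 160 is 0.67, which matches both the beads and the nuclei, so the buffer isn't responsible. The software may now be assuming an extra 1.5x magnifier, since a 16 micron camera pixel gives 160 nm at 100x and 107 nm at 150x.

Ask whoever manages the system to check the objective, magnifier and camera settings. Confirm the true pixel size with a stage micrometer, enter that value (presumably 160 nm), and check that the beads read 10 microns again. Restart the software to make sure the setting holds.

For data collected since Tuesday, I would rerun the analysis from the raw frames with the correct value, because precision estimates, filters and clustering thresholds in nanometers are also affected. If you only have localization tables, multiply x, y and lateral distances by 160/107 (1.495) and areas by 2.236, then repeat the downstream analysis. Coordinates stored in pixels need only the correct calibration. Don't apply this factor to z, which is calibrated separately and should be checked if you work in 3D.

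Keep the originals and label corrected copies so that nothing gets rescaled twice. Please also warn other users, including anyone who has reprocessed older files since the update.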